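Blots of isolated mitochondria might persuade a quick reader that flies lacking parkin accumulate little of a certain damage marker. Whole-fly extracts show plenty. The marker sits on swollen, broken mitochondria, which probably end up in fractions discarded during isolation. A preparation that sheds the objects of interest misleads however often it is repeated.

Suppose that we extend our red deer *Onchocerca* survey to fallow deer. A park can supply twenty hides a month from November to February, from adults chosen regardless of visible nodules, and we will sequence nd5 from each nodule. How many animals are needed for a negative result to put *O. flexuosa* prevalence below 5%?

Skinning, like isolating mitochondria, delivers only part of the starting material. In red deer, *O. jakutensis* nodules follow the hide, while *O. flexuosa* mostly stays in the carcass's back fascia. Fallow deer may differ, but until that is checked, no number of hides can establish rarity.

1. Book access before trimming, and pair hides with carcasses.
2. Search the inner hide, the fascia from shoulder blades to sacrum, and the thighs. Tabulate identified species by surface.
3. With no positives among n animals, take the upper 95% limit as about 3/(n × s), where s is the chance of detecting an infected animal. Sixty suffice only with perfect detection.
4. For hides alone, give no limit, since s may be near zero.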